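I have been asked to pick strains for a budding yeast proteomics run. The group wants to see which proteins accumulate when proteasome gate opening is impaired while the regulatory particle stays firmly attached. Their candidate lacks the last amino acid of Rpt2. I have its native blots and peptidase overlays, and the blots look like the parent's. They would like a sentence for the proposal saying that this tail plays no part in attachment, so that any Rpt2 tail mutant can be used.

Before anything else, I need a strain missing all three residues of the Rpt2 HbYX motif. Taking off one residue displaces the terminal carboxylate, which is enough to reveal a stability defect for Rpt3 or Rpt5. For Rpt2 it gives no detectable dissociation even under challenge, whereas the complete deletion gives a modest effect. Perhaps the remaining tyrosine still touches its pocket, though that is untested. I gain nothing by staying with the gentler allele for yield, as the full deletion lives and makes enough 26S.

Untreated blots won't answer the question either. Cells hold about 1 µM proteasome, so a somewhat weaker interface can stay assembled. I'll use Nas6, which dissociates weakened particles while leaving wild type intact.

I'll extract the parent and both Rpt2 alleles in 1 mM ATP and 5 mM magnesium chloride, then add 0, 0.1 and 1 µM Nas6. If little happens, I can go to 10 µM, which wild type tolerates. I'll probe native gels for regulatory and core particles, looking for doubly capped proteasomes to fall as free regulatory particle rises against each strain's own untreated sample. Overlays alone would mix up gating and attachment, the very things we want to separate.

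For controls, ATPγS preincubation should prevent the shift, and an Rpt3 tail mutant should respond strongly. If that mutant has too little 26S, deleting NAS6 should restore it. Rpn14 will be my negative control protein, since Hsm3 breaks up even wild type. The Rpt2 evidence is qualitative, with no affinity measurement, so I'll also overexpress Nas6 and score growth at high temperature.

If the full deletion is sensitive, the proposal sentence has to go, and we cannot credit protein accumulation to gating alone. I still won't know whether Nas6 pries particles apart or traps those released. Nor will I certify normal docking in a strain just because it resists.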